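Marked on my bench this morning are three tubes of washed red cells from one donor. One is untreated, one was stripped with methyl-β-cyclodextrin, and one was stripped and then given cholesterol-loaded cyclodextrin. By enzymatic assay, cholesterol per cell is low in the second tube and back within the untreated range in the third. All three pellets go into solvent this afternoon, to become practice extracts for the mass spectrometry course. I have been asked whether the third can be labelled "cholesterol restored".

These pellets are going straight into solvent, and that settles how much checking I owe them.

I would hesitate if someone wanted the third tube as a rescue control for deformability. Reloaded red cells can hold a normal amount of cholesterol while still lacking the cholesterol-enriched domains on their curved rim, and they can still filter poorly. A lipid assay cannot see that. For such a job I would label live cells with fluorescent D4 and count rim and central domains separately against untreated cells.

Extraction, though, dissolves the membrane in every tube, including the untreated one. Where the cholesterol used to sit has no bearing on what the students will inject. They need a known amount, and amount is what has been measured.

So I will do the ordinary checks: blanks are clean, readings fall within the standard curve, replicates agree, and values are divided by cell counts taken after the final wash. I will also confirm that the washes were logged, since leftover loading solution would inflate the figure. Then I will label the tube, write its cholesterol content alongside, and extract. No microscopy is needed.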